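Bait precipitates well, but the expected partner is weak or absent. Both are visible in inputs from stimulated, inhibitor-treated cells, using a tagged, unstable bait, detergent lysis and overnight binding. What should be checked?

Check first whether the complex is falling apart during overnight binding. Split one fresh lysate and compare one hour with overnight at 4°C, using three quick washes. Save the unbound fractions, since the partner may also degrade overnight.

Next, try gentler lysis, such as 0.2 to 0.5% NP-40 with 100 to 150 mM salt, or 1% digitonin for membrane proteins. Avoid SDS and deoxycholate. Include protease and phosphatase inhibitors and 10 mM fresh NEM, because stimulated interactions often depend on modifications that are removed in lysate.

Then test the treatment. If you are using a proteasome inhibitor, it can weaken some interactions even while recovery of the bait and other partners improves. Competition from accumulated conjugates and a fall in free ubiquitin are possible reasons. Before accepting a negative, compare no inhibitor, pretreatment and addition with the stimulus, sampling at roughly 5, 15 and 45 minutes. Judge partner signal relative to precipitated bait, and use more cells if bait is scarce without inhibitor. Confirm with an independent marker that stimulation worked.

The tag may also obstruct binding, or excess free bait may saturate the beads. Move the tag to the other end, lower expression, or precipitate the partner instead, always alongside an untagged control.

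If the signal remains weak, crosslink cells in PBS with 1 mM DSP for 30 minutes and quench with Tris before lysis. For a contact too brief even for that, proximity labeling is the best fallback.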